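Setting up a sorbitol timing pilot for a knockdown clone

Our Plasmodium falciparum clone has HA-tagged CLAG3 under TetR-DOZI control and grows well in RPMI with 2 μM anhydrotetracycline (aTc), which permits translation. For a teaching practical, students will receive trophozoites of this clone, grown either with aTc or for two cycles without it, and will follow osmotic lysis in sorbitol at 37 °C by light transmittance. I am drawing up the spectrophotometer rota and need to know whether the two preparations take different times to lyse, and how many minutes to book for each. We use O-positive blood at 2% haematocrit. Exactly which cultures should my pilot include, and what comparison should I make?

It is tempting to book a longer slot for the culture without aTc, because CLAG3 contributes to the channel that admits sorbitol. But less protein need not mean proportionally less permeability. Repression leaves some translation, and other CLAG family members remain, so the two curves could nearly coincide. Carryover is a weaker explanation for similar curves, since CLAG3 is made in schizonts and delivered at invasion, and two cycles should span its replacement.

If you do see a delay, the strongest rival explanation is parasite age. Permeability rises as trophozoites mature, so a slightly younger culture can mimic a knockdown. That matters here because it could give you timings that fail to repeat on the day. Unequal parasitaemia mainly changes the size of the transmittance shift, which you can handle by scaling each trace to its own plateau. Shared blood and prewarmed sorbitol remove donor and temperature differences, and neither your blood group nor your haematocrit is a concern.

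You might also wonder whether the tag or the regulatory cassette already alters lysis, or whether aTc has an effect of its own. Parental cultures with and without aTc would address those points, and an HA blot would show the depth of knockdown. None would change your rota, however. Students will receive these two preparations, and their lysis times are what you need, whatever the cause.

Pilot just two cultures, split from one synchronised stock of your clone: one with 2 μM aTc, the other washed and grown without it for two cycles. Using stage-matched trophozoites in triplicate at 37 °C, compare times to half and 90% lysis. I tentatively expect little difference. Pencil in 30 minutes each, then book each preparation's slowest 90% time plus ten minutes for handling.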